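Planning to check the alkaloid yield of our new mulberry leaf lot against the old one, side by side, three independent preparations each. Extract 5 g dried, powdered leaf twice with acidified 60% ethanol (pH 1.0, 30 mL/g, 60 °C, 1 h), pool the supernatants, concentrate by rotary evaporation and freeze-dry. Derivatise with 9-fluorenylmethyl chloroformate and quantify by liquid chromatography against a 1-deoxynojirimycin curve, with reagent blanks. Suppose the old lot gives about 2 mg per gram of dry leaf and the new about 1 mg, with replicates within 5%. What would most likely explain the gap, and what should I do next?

1-Deoxynojirimycin (DNJ) is a polar, acid-stable iminosugar that extracts readily into acidified aqueous ethanol. It lacks a useful chromophore, so its secondary amine is tagged with FMOC in borate buffer at about pH 8.5. Leftover acid could suppress tagging, but both lots get the same acid, drying and buffer, so this is unlikely to produce a consistent twofold gap. The difference also far exceeds the 5% scatter or a few percent of residual leaf moisture.

The most likely explanation is that the new lot really contains about half as much DNJ. Both values are plausible for mulberry, whose content varies severalfold with cultivar, leaf age and harvest season. Young leaves are generally richer, so a more mature harvest is a good candidate, although this assay cannot identify the cause.

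Next, record the lots as about 2 and 1 mg DNJ per gram, and ask the supplier about cultivar, harvest date and drying. Either use roughly twice as much new leaf, scaling the solvent accordingly, or replace it and specify a minimum DNJ content.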